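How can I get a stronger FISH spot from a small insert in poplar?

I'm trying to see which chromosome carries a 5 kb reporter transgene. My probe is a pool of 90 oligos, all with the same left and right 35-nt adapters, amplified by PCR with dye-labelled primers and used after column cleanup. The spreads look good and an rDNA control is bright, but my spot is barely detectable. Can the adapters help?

Best answer: Most people would add a fluorescent secondary against each adapter, which leaves half the available handles unused. Your two PCR strands both bind the target, so the adapters are present in both orientations. Use four secondaries, namely left, right and the reverse complement of each, all labelled at both ends with your primer dye. Heat them with the double-stranded probe and hybridize everything together. Although they can bind one another, four should still outshine two. This is not established for poplar, so compare both mixes using identical camera settings.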